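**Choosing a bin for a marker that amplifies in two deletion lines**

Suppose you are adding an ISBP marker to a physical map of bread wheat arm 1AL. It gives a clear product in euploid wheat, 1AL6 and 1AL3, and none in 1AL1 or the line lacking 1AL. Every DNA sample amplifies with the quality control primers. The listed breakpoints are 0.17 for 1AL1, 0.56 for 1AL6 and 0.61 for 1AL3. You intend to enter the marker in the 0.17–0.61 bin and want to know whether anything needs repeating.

**Diagnosis:** Nothing is wrong, and the intended bin is correct.

**When a similar result causes trouble:** A product from 1AL6 misleads when it is the only evidence that a marker is proximal. That line carries some SSR and ISBP markers from the 0.61–1.00 bin despite its listed breakpoint. Such markers amplify in 1AL6 but fail in 1AL3.

**Why this result is sound:** Your marker amplifies in 1AL3, which places it proximal to 0.61. It fails in 1AL1, which places it distal to 0.17. The controls show that the marker belongs to 1AL and that the 1AL1 DNA can be amplified. Cover the 1AL6 lane and you get the same answer, so whatever accounts for that line's behaviour has no bearing on this call.

**Action:** Cite 1AL1 and 1AL3 as the lines defining the interval, and file the 1AL6 score as supplementary information without using it to narrow the interval to 0.56. No repeat is needed. Enter the marker in bin 0.17–0.61 and move on to the next one.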